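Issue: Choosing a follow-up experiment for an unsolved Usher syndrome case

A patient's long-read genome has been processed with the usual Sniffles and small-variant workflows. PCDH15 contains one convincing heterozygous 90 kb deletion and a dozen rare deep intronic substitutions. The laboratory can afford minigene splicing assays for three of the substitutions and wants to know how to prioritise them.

Action: Hold the assays and treat the genotype as undetermined. The second allele could be a larger deletion that Sniffles discarded. Version 2.2 filters events over 50 kb by coverage, and uneven depth can make one real deletion fail while another passes.

Graph binned depth through PCDH15 and several megabases around it. Twice the local depth divided by the diploid baseline gives copy number. Look for additional stretches at one, three or four copies.

Next, repeat the calling with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. This may bring back a deletion, but accept it only with supporting depth and junction reads. These settings have had little validation, so include a known positive.

If depth shows a broad gain, pursue it even without a call. Looser filters and realignment can both fail on large gains, and optical mapping can help resolve them.

Phase any second event against the first using reads or optical maps. Return to ranking intronic candidates if the remaining exons show normal dosage and the rerun adds nothing credible.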